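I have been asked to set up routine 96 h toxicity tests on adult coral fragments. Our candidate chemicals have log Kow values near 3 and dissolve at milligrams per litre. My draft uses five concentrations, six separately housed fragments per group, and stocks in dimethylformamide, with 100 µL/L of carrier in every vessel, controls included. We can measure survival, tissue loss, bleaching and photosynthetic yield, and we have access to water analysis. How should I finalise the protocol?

The most valuable change is to remove the carrier. Dimethylformamide can make Montipora digitata expel its digestive threads, called mesenterial filaments, below your intended dose. Your four measurements can miss that stress even at roughly fifteen times the dose, so an apparently healthy control offers little assurance.

1. Saturate seawater by stirring it with excess chemical in glass for 48 h or longer at test temperature.
2. Allow at least an hour of settling, then collect the middle 80% with a glass pipette, avoiding particles.
3. Dilute this stock with seawater, choosing the spacing from a pilot.
4. Renew at 48 h and analyse fresh and aged water. Renew more often if losses exceed 20%.
5. Report mean measured concentrations whenever 100 × measured/nominal falls outside 80–120%.

Where the carrier is unavoidable, hold it equal across treatments at about 6 µL/L or less. Add a seawater control, and score filament ejection and deep polyp retraction under a stereomicroscope. If solvent controls respond more often, lower the carrier and flag the results as potentially confounded. The evidence rests on one clone, and no safe dose is established.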